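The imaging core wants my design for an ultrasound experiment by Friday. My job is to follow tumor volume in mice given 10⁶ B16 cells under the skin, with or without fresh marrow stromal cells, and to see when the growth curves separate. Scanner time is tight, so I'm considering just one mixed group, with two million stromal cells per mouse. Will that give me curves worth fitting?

It could easily give me two overlapping curves. At two stromal cells per melanoma cell, these tumors grow much like controls. Equal numbers slow them only a little, whereas one per ten reduces growth. Finer imaging won't recover an effect that the injected dose has hidden, so the low dose has first claim on the scanner.

Since results vary from lab to lab, I also need to check this here. I'll split one fresh, CD45-depleted marrow preparation into doses of 10⁵ and 2 × 10⁶ cells, mix each with 10⁶ B16 cells, and run a B16-only group alongside. I can scan less often to fit all three in. At about two weeks I'll weigh the tumors, and the pattern holds if those at 10⁵ are lighter than both other sets.

I'm looking for a lower curve rather than a flat one, as suppression is only partial. A null at two million would be no reason to try four. Friday's request will list three groups, with 10⁵ stromal cells as the main treatment.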